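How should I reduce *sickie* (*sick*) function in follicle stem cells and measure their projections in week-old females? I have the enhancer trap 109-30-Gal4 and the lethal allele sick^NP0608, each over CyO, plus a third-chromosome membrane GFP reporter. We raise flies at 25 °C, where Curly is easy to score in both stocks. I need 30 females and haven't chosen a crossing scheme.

**Best answer:** The usual worry is mistaking weakly curled wings for straight ones, but yours score clearly. The riskier assumption is that your labelling stock contributes only a label. Trusted strains can lack functions that nobody chose them for, and the resulting failure gets blamed on something else. The reference strain of Gardnerella vaginalis secretes no detectable formate, probably because of a broken gene, making its whole species look incapable.

Here the compromised stock is your driver. Crossing it to the mutant promises one third straight-winged adults but gives about zero, which you might waste weeks blaming on culture conditions.

109-30-Gal4 is known to be inserted in *sick*, and it fails to complement sick^NP0608. Treat it as a *sick* mutant chromosome, and don't set extra vials. Instead, drive *sick* RNAi alongside your GFP, using temperature-sensitive Gal80 to confine knockdown to adults. Give controls the same driver and temperature shift, since they should share its impaired copy.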